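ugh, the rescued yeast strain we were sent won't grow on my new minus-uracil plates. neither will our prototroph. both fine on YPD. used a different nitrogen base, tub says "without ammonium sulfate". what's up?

Your plates almost certainly have no proper nitrogen source. That base leaves out the ammonium sulfate, and the prototroph failing too points to the medium.

Remake them with, per litre, 1.7 g of that base, 5 g ammonium sulfate, 20 g glucose, 20 g agar and your usual minus-uracil mix. The familiar 6.7 g applies only to base that already includes ammonium sulfate. If you add G418, use 1 g monosodium glutamate instead of the ammonium sulfate, which weakens selection.

To save the existing plates, spread about 0.3 ml of sterile 40% ammonium sulfate per 25 ml plate and let it soak in overnight.

Restreak both strains and allow two or three days at 30 °C. If neither grows, check that the glucose went in and borrow some of the old base.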